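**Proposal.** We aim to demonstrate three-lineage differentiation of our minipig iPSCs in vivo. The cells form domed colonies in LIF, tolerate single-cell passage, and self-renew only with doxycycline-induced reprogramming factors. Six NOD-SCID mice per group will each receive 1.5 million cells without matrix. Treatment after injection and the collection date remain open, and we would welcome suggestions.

**Review.** Your specimen will owe its growth to an input that you control. Such growth can reverse when the input ends, and may be lost much faster than it was gained.

With these cells, seven weeks of growth can be mostly undone by one week off doxycycline, probably because the engrafted cells remain reliant on the factors. Brief induction followed by a long wait could therefore make a competent line appear to fail.

I suggest specifying 2 mg/mL doxycycline in drinking water from injection until the tumor nears 10 mm, subject to humane endpoints. Go by size, especially as the timings come from one line. Follow with seven days of plain water and daily measurement, ending early if the diameter halves or declines to 5 mm. Stain that tissue for βIII-tubulin, smooth muscle actin and SOX17 alongside a pig-specific marker, since all three can be present within that week.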